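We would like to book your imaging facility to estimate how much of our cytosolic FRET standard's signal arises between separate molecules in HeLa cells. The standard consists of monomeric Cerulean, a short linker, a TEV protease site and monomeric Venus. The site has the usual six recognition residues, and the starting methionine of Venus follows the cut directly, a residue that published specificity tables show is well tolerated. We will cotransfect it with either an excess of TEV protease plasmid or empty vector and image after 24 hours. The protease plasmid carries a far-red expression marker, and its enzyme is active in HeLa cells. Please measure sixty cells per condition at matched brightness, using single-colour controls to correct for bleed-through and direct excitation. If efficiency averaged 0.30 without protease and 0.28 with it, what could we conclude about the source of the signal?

The comparison rests on cleavage letting donor and acceptor diffuse apart, so that any remaining transfer must occur between molecules. Single-colour controls deal with bleed-through and direct excitation, matched brightness limits concentration differences, and sixty cells should give a reasonably precise mean. None of these is likely to conceal a large fall. Taken at face value, the numbers would assign over nine tenths of the signal to intermolecular transfer.

That is physically hard to credit. Transfer between these proteins requires separations near five nanometres, and freely diffusing acceptors would have to approach millimolar concentration to give an efficiency of 0.28. Ordinary cytosolic expression is far lower, and the monomeric variants have little tendency to associate. A short tether, by contrast, readily accounts for 0.30.

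Was the standard actually cut? The marker shows that the protease plasmid arrived, the enzyme works in HeLa cells, and methionine is acceptable after the cleavage point. All of that concerns the enzyme and the sequence, however, and none establishes access to this site. TEV protease must hold its substrate in an extended conformation along a groove. Here the site lies between two bulky barrels, with a short linker on one side and no added spacer before Venus. Tolerance of a residue in a specificity table says little about that geometry. If most molecules remained intact, efficiency would barely move even if all the transfer were intramolecular. Cutting only about seven percent of them would produce the stated drop.

The result would therefore give no estimate of the intermolecular share, and poor cleavage would be its most likely explanation, although steric obstruction remains an inference. The booking should wait for an anti-GFP immunoblot of parallel transfections, showing whether the full-length fusion gives way to single fluorescent proteins. The session should also include Cerulean and Venus expressed separately at matched levels, which measures intermolecular transfer without depending on cleavage. Until then, 0.28 should not be reported as signal arising between molecules.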